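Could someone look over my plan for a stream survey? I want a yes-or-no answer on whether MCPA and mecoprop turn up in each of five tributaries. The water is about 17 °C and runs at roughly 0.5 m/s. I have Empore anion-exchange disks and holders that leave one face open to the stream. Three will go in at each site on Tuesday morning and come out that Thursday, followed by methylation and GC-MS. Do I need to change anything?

Your disks will be in the water for only two days, and that makes the open holders a good choice. Bare disks become a problem after about a week in fast river water, when they can start to lose their structure and become hard to process. Longer jobs call for a 0.2 µm polyethersulfone cover and a calibration of the covered sampler. Your survey falls comfortably within the one to four days suited to bare screening, so go ahead. A cover would only slow the uptake you want.

1. Condition the disks with acetone, methanol, water, 1 M sodium hydroxide and water, in that order. Keep them wet on the way to the sites.
2. Confirm recovery on a few spares by spiking them, drying them and eluting with 10 mL of 9:1 ethyl acetate/acetic acid. Take particular care if you later add clopyralid, because acids with a pKa near 2 can be difficult to recover.
3. Put out your triplicates on Tuesday, and carry an extra conditioned disk as a field blank.
4. Collect them on Thursday, noting the time and the state of each one.
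5. Dry and elute the field disks and the blank just as you did the spiked spares.
6. Evaporate every trace of acetic acid, then methylate and run the extracts alongside standards.
7. Compare the three disks from each tributary with one another and with the blank before calling a detection.

Report each herbicide as detected or not detected during those two days. You do not need an uptake curve or a sampling rate for that answer, because you are not converting the collected mass into a water concentration.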